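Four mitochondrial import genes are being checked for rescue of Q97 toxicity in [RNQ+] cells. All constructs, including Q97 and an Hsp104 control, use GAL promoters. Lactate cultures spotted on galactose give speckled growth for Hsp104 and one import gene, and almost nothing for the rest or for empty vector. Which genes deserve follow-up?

Speckled spots can arise when Q97 aggregates faster than a jointly induced suppressor can act.

**1. Are the speckles just escapers?**

They may be real suppression, probably through slow Rnq1 seed loss. Count them against empty vector across independent transformants.

**2. What would give a clearer answer?**

Grow part of each culture overnight in selective 2% galactose, equalize densities, and spot dilutions beside the lactate cultures.

**3. Which genes should go forward?**

Pursue those that, like Hsp104, reproducibly grow uniformly after preculture while identically treated empty vector remains inhibited.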